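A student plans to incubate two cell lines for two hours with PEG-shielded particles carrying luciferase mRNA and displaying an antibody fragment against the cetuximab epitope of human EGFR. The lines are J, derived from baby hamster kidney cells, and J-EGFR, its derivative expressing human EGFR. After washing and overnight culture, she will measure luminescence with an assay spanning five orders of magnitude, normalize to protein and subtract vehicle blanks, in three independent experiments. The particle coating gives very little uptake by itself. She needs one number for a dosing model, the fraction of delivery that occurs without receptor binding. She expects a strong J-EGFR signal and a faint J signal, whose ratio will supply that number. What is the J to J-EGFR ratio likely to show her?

For this ratio to give the fraction she wants, J must behave like J-EGFR with receptor binding removed. I'll start with detection. Five orders of magnitude and vehicle subtraction should accommodate a faint signal beside a strong one, provided it clears the blank. Protein normalization handles cell amount, though it leaves any differences in endosomal escape or translation between the lines.

Does J really offer nothing to bind? It lacks human EGFR, but it is a hamster kidney derivative with its own EGFR gene, and nothing stated shows that the protein is absent. Cetuximab recognizes a surface on domain III, which is broadly similar across mammals. A few substitutions can abolish binding, as in mouse EGFR, but I can't assume that hamster behaves like mouse. Moreover, a particle displaying many fragments can hold on to a receptor that one fragment binds only weakly.

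Would a little cross-reaction matter? The coating gives very little uptake, so even modest entry through hamster EGFR could dominate the J signal. If true receptor-independent delivery were 1% of the J-EGFR signal and hamster EGFR added 9%, she would enter 10% in her model, a tenfold error from data that looked just as she expected. Three experiments would simply reproduce it.

I therefore expect the ratio to show how much adding human EGFR improves delivery, with a real risk that J is brighter than she anticipates and overstates the receptor-independent fraction. I can't predict its size from these facts.

Removing binding from the particle while keeping the cells fixed avoids both the hamster receptor and the differences between lines. She should make matched particles bearing a nonbinding fragment at the same density, and use their signal divided by the targeted signal, both in J-EGFR, for her model.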